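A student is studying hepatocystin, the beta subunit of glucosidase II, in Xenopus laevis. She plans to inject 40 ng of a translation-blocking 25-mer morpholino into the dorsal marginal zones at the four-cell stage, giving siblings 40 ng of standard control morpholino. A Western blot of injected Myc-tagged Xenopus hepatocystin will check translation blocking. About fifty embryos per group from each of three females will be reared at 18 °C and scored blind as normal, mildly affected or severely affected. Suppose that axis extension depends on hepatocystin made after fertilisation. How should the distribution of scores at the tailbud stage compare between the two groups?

The first consideration is whether enough morpholino arrives early enough. At roughly 8.5 kDa, 40 ng is about 5 pmol, or 3 × 10¹² molecules. In an embryo of about 1 µL, that gives 5 µM, and more in the injected dorsal region. Even a generous estimate of ten million target transcripts leaves an enormous excess. Morpholinos resist nucleases, and the embryo barely changes volume before the tailbud stage, so the supply will neither run out nor be diluted much.

Maternal protein could delay a phenotype, because the morpholino only stops new synthesis. Here, however, extension is assumed to require protein made after fertilisation. Injection comes roughly three hours into development at 18 °C, whereas gastrulation starts after roughly fourteen hours and extension continues for a day or more. Only a small part of the relevant synthesis can precede injection, and the dorsal marginal zone supplies the tissues that drive extension.

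Toxicity or binding to unintended RNAs could also shorten embryos. The standard control tests injection damage and general chemical effects, but neither it nor the Myc blot excludes sequence-specific off-target effects. A dose of 40 ng is within the usual range for Xenopus laevis, where such effects occur but would not ordinarily be expected to dominate. To erase the predicted difference, the control would have to deform embryos about as often as the knockdown, which is unlikely. Off-target effects of the hepatocystin morpholino would instead add to the difference, so rescue with a morpholino-resistant mRNA matters for attributing the phenotype, without changing its predicted direction.

The hepatocystin group should therefore shift clearly towards mild and severe scores, with shortened, often dorsally bent axes, while most control siblings score as normal. Variation in targeting and knockdown should give a mixture of severities, with the same direction of shift in all three clutches.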